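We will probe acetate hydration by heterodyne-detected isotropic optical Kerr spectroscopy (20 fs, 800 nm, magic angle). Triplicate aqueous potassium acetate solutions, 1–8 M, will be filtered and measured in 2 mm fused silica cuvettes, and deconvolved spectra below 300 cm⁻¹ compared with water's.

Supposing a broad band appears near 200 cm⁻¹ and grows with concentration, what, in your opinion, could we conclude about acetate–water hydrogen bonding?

You could reasonably assign the band to the intermolecular stretch of hydrogen bonds between water and acetate's carboxylate oxygens, with its growth reflecting the increasing number of those bonds.

The isotropic measurement selects motions that modulate the mean polarisability. Water's own network stretch near 180 cm⁻¹ is largely depolarised and contributes little, whereas symmetric stretching of water against a polarisable anion shows up well. Seeing an oscillation also implies that these bonds persist for at least about one period, roughly 170 fs.

Potassium rises in step with acetate, so could this be a potassium–oxygen stretch? Frequency alone would not exclude it, but that motion would have to modulate the polarisability strongly. Prominent polarised cation bands come from tightly bound, partly covalent shells, such as those of magnesium, zinc or aluminium. Potassium holds oxygen loosely and almost entirely electrostatically, so its contribution should be minor, even with the ion contacts expected at 8 M. It is a sensible counterion, and the assignment stands.

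Report the band's centre, width and area against concentration. The centre reflects the stiffness of the bond and the moving mass, while the width reflects both varied geometries and rapid damping. Expect roughly proportional growth at first, possibly flattening at the top of the series, where only about four waters remain per acetate. Growth by itself indicates more acetate–water bonds, without implying that each becomes stronger.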